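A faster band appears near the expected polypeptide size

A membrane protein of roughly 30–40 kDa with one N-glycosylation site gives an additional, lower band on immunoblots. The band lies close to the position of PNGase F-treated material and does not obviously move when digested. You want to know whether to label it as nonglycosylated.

Possible cause: The band may be bare protein or may retain a tiny glycan. Failure to move cannot decide this, because small changes go unresolved, and PNGase F spares lone GlcNAc residues and core α1,3-fucosylated glycans.

Action: Test the gel's resolution with an Endo H-sensitive form of the same protein. Digest one aliquot completely with Endo H, leaving one GlcNAc, and another with PNGase F, leaving none. Counter any SDS with nonionic detergent before adding PNGase F. Load untreated material, the Endo H product, the PNGase F product and the unknown consecutively, keeping bands thin and even. Do not omit Endo H on the grounds that 0.2 kDa is too little to see, since it can produce a visible offset.

Interpretation: If the digests repeatedly separate, a match to the lower one supports absence of sugar, and a slightly higher position suggests a remnant. If they overlap, leave the band unassigned.

Limits: This resolution is sparsely documented, and the aspartate created by PNGase F may itself alter mobility. Use mass spectrometry to establish composition.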